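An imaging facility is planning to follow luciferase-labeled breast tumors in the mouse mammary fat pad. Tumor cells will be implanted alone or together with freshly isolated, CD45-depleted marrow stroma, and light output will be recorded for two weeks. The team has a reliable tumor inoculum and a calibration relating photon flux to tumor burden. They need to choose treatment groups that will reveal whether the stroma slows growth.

Let T be the number of tumor cells injected, S the number of stromal cells, and r = S/T. If mean final flux F tracks burden, suppression is E(r) = 1 − F(r)/F(0).

Testing only a generous dose assumes that E never falls as r rises. However, stroma is a mixture, and the camera records its net effect. Write this as E(r) = A(r) − B(r), where A represents inhibition and B any opposing influence. If A levels off while B grows, adding cells reduces suppression. This explanation is unproven, but E can indeed be substantial near 0.1, small at 1, and about zero at 2. Changing the instrument cannot recover an effect lost at injection.

It follows that E(2) = 0 does not imply E(0.1) = 0. Therefore, fix T, begin with S = 0.1T, and answer any high-ratio null by reducing S.

Because results conflict across laboratories and each tumor needs its own titration, measure ratios of 0, 0.1, 1, and 2 in about twelve mice each. Check flux against final tumor weights, and replicate the best ratio independently.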